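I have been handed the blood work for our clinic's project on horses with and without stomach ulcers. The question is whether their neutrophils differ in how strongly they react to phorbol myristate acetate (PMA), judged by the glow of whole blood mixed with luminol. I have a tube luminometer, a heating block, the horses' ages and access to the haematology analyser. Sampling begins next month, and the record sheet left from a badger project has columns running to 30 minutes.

Before printing that sheet, I need to think about when the signal will crest. Badger blood gets there in 10–15 minutes, but horse blood takes around 50–60 with roughly 0.9 µM PMA at 37.5 °C. My last column would land on the upslope. I would understate both peak and total output, and no statistics could then tell me whether a horse was sluggish or truly weak. The sheet has to run to at least 90 minutes.

At the bench, I will begin within half an hour of each draw and send part of the same sample for a neutrophil count. Each test tube gets 90 µl of 10⁻⁴ M luminol, 10 µl of heparinized blood and 10 µl of 10⁻⁵ M PMA. Its partner gets buffer instead of PMA. Both stay covered at 37.5 °C and are read every 5 minutes.

I should treat 55 minutes as a working guess. Support for it is thin, and some of the delay could come from assay conditions. I will run a few horses first and look for a clear downturn. If a maximum sits in the last few columns, I will add more time. Changing the temperature, PMA concentration or species means checking again.

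Next I will divide every value by the neutrophil count, so that an abundance of cells cannot pass for greater activity. My primary analysis, written down before sampling, will compare the full curves in a mixed model. It needs a random intercept per horse and autoregressive errors, because neighbouring readings resemble each other. Older horses seem to produce more light per cell, so I will compare BIC with and without age.

Peak height and area will be secondary, and they overlap too much to count as separate confirmation. I will also note lameness, which can accompany ulcers, and avoid claiming that any difference proves stress.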